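An indole protection assay is meant to tell you which genes help Pseudomonas survive an antibiotic when indole is present. You give each mutant the dose that protects the wild type and see whether it grows. But mutations can shift the effective dose, so a mutant that could still be protected dies, and you wrongly declare its gene essential.

Now think about choosing a fuel for protein synthesis in yeast extract. In the customary desalted extract, creatine phosphate beats fructose bisphosphate. In crude extract the order can reverse, probably because desalting removes small molecules needed to metabolise the sugar. In both cases, the apparent loser was tested under conditions that suited its rival.

Keep those in mind for this proposal.

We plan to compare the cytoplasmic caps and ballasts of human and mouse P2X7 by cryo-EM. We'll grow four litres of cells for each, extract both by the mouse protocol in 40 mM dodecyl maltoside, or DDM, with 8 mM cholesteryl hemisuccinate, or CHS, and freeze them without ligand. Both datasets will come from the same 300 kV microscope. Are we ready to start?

Notice whose protocol it is. Identical handling sounds fair, but it can put one candidate near its optimum and the other well away. Mouse is our wild type, and the extraction mixture is our indole dose or desalting column. The chemistry is unrelated, so I have to tell you the next fact: human P2X7 needs more CHS than rodent P2X7. With this plan, both maps will show good extracellular and transmembrane domains, but the human cytoplasmic region will be faint or gone. You'd be tempted to publish that it is naturally more mobile.

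Before starting, then, raise CHS in the human extraction to about 17 mM, keeping DDM at 40 mM. In 50 mL, that's 517 mg CHS Tris salt and 1.02 g DDM. Leave the mouse at 8 mM, and use the same downstream buffers for both. The extra sterol may stiffen the micelle around the receptor's lipid anchor, though that's speculation. Then run 3D classification on your first images. If many human particles still lack the cytoplasmic region, and a gel shows intact protein, revisit CHS before you blame flexibility.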